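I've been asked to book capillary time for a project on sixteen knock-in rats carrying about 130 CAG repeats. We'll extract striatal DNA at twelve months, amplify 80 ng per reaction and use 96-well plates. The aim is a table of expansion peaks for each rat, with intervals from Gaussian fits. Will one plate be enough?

Sixteen wells would fit easily, but then each interval would come from inside a single run. That kind of interval can't register anything that changes when the experiment starts afresh. I remember that a survival curve can credit a drug with slowing aging very convincingly in one cohort and fail to in the next, probably because the fitted parameters trade off as death times shift. The overall benefit holds while its detailed breakdown moves.

My cohort is the PCR, and my breakdown is the set of Gaussians. I could end up assigning rats precise subpopulations that belong only to a tube.

In mice, limited evidence shows long CAG peaks changing position and height between PCRs despite some 10,000 input genomes, possibly because few templates amplify. For rats that's only a suspicion, so I'll first book eight PCRs on each of three samples, plus reinjections of one product. That should show whether reactions scatter more than the instrument does.

Then I'll provisionally reserve a second plate for five independent PCRs per rat, or eighty wells, increasing the number per rat to (s/d)² if the pilot standard deviation s and my target standard error d demand it. Every tabulated peak will carry its between-reaction spread and its detection count.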